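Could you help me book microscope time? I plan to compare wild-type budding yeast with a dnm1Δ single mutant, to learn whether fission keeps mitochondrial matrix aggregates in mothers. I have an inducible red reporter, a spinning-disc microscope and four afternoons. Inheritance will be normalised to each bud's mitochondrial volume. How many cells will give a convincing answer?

The number depends on your strains, because you are removing one mechanism and scoring an outcome that others could deliver. Whenever something fills the gap, the missing mechanism looks unimportant, however large the sample. Blood stem cell culture may offer an example: inhibitors that lower interferon signalling curb expansion in a low-inflammation medium but seem inert in albumin medium, possibly because released cytokines replace the signal.

Your gap is filled by mitochondrial shape. Fusion carries on in dnm1Δ and produces nets, where aggregates collect. Retention can equal or exceed wild type, so extra cells would only make you more confident that fission is dispensable. Dividing by volume won't help, because the aggregates are unevenly spread.

Spend your afternoons chiefly on wild type and dnm1Δ fzo1Δ, which remains tubular. Include dnm1Δ mgm1Δ to examine the clustering that persists through the matrix, and keep the single mutant as a shape control. Delete DNM1 first in both doubles, to avoid losing mitochondrial DNA. Allow about 90 minutes for induction and at least 90 for tracking, and score 150–300 cells per strain, recording both clustering and the fraction of buds receiving any aggregate.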